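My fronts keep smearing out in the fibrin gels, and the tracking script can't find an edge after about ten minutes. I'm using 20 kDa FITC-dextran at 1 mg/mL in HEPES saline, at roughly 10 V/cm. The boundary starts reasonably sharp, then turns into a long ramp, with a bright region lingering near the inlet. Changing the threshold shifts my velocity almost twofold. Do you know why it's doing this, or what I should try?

My best bet is that dye is being held at the inlet and bleeding into the gel, on top of ordinary diffusion. Diffusion alone spreads a 20 kDa dextran edge over roughly 0.7 mm in ten minutes, while fibrin's weak electro-osmosis may move it less than that. Each threshold on a widening ramp travels at its own speed, hence your twofold range.

These are the causes I'd consider, in order:

- Leftover dye in the well, or dye caught in a dense skin on the gel face, keeps feeding the ramp. Load for a minute or two, rinse the well thoroughly and keep the face wet during casting.
- The tracer is moving at a range of speeds. FITC makes dextran anionic, so it pulls against cathodal flow by an amount that varies with labelling. Try a nearly neutral Texas Red or rhodamine B dextran, desalted to remove free dye.
- Tracer is sticking to the fibrin. Change the label and try pre-soaking in 0.1% BSA, bearing in mind that this can alter the flow too.

To separate them, load two gels, rinse both inlets and image for twenty minutes, one with the field off. If the bright region disappears, it was leftover dye. Equal broadening in both means diffusion, while extra spreading under the field suggests mixed mobilities or binding. Fluorescence that survives a long washout is bound or trapped.

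Whichever it is, stop thresholding. Subtract background, correct for uneven illumination and average across the channel, then fit an error function to a front or a Gaussian to a pulse. The centre against time gives velocity. Try this on the first five to ten minutes of your existing videos, excluding the inlet and saturated pixels, as they may well be usable.

If the fronts remain messy, soak a gel uniformly in tracer, photobleach a stripe mid-channel and follow it for a minute or two in each polarity. That bypasses the inlet entirely.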